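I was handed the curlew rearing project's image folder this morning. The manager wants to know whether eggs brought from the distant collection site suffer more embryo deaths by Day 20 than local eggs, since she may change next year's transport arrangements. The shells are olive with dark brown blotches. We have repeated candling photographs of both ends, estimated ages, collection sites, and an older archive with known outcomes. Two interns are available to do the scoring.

My comparison depends on getting the deaths right. If the interns require vessels, living embryos hidden behind blotches will inflate mortality. Darker shells at one site could even masquerade as transport damage.

I'll have them inspect the air cell at the blunt end, with site labels concealed. A clean, smooth margin scores as living, a smeared margin as not living, and a poor picture as unreadable. Decomposition blurs that margin, and seeing it takes little fine detail. For borderline eggs, an evenly dark shadow with a definite edge at the pointed end favors life. Size won't help, since decayed yolk also casts a large shadow.

Infertile eggs lack a clean margin too, so I'll count a death only where earlier pictures show a growing, distinctly edged shadow. Then I'll divide deaths by readable fertile eggs for each site.

This cue is unproven in curlews. I'll use the archive to find when it becomes dependable, then test both interns blind on living and dead examples. Their error rates and agreement belong in my report, and any disposal needs an experienced candler's confirmation.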